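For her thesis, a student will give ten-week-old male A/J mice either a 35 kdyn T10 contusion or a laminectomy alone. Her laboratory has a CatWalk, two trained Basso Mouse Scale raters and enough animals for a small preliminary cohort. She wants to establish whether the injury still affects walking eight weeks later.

**1. Which gait outcomes should she choose, and why?**

She should make girdle support primary and four-paw support secondary. This choice matters more than any later statistical refinement. The familiar option is regularity index, with healthy animals assumed to score 95–100%. Uninjured A/J mice, however, score around 50% and have abnormal print positions and short strides. Against textbook norms, even her shams would seem injured. Against her shams, the contused mice could seem unharmed. Support patterns can reveal a redistribution of weight in animals whose step order was never regular.

**2. How should she collect the data and size the groups?**

First, she confirms plantar stepping, which gait analysis requires and which A/J mice often fail to regain after stronger impacts. Next, she records at least three uninterrupted crossings per mouse, along with their speeds. For each crossing, she calculates:

Support (%) = 100 × time on the specified paws / total time analyzed.

Girdle support counts time on just the two forepaws or just the two hindpaws. Four-paw support counts time with every paw down. She averages crossings to get one value of each per mouse.

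She does this first in the preliminary cohort at week eight, demoting any measure on which shams resemble injured mice. She then allows about 16 × (SD/difference)² mice per group for 80% power at two-sided α = 0.05. A difference equal to one SD would call for about 16.

**3. How should she test and interpret the result?**

She compares injured mice with concurrent A/J shams using two-sided tests, leaving the direction open. She repeats the comparison with speed as a covariate, because slow walkers keep more paws down. If gait shows nothing while Basso scores remain depressed, she should suspect an insensitive readout. The outcome ranking rests on limited evidence in young adult males, so her preliminary cohort is a necessary check.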